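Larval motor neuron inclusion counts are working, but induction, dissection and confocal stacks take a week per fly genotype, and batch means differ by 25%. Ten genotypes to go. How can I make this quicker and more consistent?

I'd stop running one genotype per week and process three or four together, with the same reference line in every batch. Stagger crosses so that induction overlaps with imaging, spread each genotype over at least two batches, and include batch in the analysis.

For consistency, use four-hour egg collections and fix larval density, temperature, food depth and light intensity. Shallow food matters because burrowing larvae escape the light. Keep the interval from lights-off to fixation short and constant.

For speed, fix inverted carcasses together, mount several nerve cords per slide, and queue short stacks of the same segments for automated counting. Subsample your existing data first to see how few cells and slices give the same answer. If it's still too slow, screen five larvae per genotype and fully repeat the promising ones.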